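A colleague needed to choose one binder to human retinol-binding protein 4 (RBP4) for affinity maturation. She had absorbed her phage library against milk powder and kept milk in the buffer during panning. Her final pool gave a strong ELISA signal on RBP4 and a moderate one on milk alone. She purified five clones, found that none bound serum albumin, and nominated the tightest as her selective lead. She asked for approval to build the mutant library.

The nomination should wait for one missing control. RBP4 is a lipocalin, and so is β-lactoglobulin, the main whey protein in cow's milk. Their sequences differ considerably, but they share a fold. Absorbing a library against milk does not ensure that clones recognising milk proteins are removed, and the milk-only signal is a reason to look. The albumin result argues against general stickiness but says little about a shared epitope.

She should titrate all five clones against purified β-lactoglobulin and RBP4, beginning with twofold steps from about 0.08 to 10 µM and extending downward if needed. The parent scaffold should run alongside them. Using the same orientation and fitting model, she should calculate Kd(β-lactoglobulin)/Kd(RBP4) and weigh that ratio together with affinity. Her tightest clone could have a ratio near one, meaning no preference at all.

Evidence on how often depletion fails is thin, and her clones may prove selective. If none does, she should consider another blocker and counter-selection with purified β-lactoglobulin, then retest before starting maturation.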